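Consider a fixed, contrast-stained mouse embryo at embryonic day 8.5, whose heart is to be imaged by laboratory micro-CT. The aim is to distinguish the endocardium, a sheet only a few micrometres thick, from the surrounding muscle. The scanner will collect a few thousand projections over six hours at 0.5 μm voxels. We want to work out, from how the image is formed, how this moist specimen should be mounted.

Surround the specimen tube with layers of reflective Mylar. The reason follows from the geometry.

Voxel size is v = p × a/b, where p is detector pixel size, a is source-to-specimen distance and b is source-to-detector distance. A small v generally requires a small a, while the dim, fine focal spot requires long exposures. The tissue therefore receives radiant heat at close range for hours.

Reconstruction assumes that every projection shows the same object. A displacement d smears an edge across roughly d/v voxels, so 2 μm spans four here. Alignment can subtract a shared displacement, but a sagging membrane moves differently at each point. Waiting beforehand also fails, because heating continues throughout acquisition.

We therefore need a barrier that reflects heat and transmits X-rays, which thin Mylar does. For support, set the embryo in just-melted cocoa butter within a 4 mm straw. Absorption images record attenuation, which probably varies little among the butter's crystals, so its background appears even and suits thresholding.

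This argument does not fix the number of layers, and experimental support is slight. Begin with a few, and image a spare shielded, then unshielded.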